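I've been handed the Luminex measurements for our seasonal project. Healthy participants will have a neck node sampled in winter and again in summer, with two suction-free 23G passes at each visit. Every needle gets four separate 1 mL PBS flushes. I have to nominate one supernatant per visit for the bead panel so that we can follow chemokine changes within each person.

My instinct says undisturbed tissue is best, but after roughly hundredfold dilution, patchy first-pass recovery could masquerade as seasonal change. I'll nominate flush one of pass two throughout, even when reddish, since it should be stronger and less variable.

To see what blood contributes, I'll fill a matching needle from a finger prick at each visit, flush with 1 mL of PBS, and apply identical processing and detection limits.

This preference has little evidence behind it, so I'll first compare both passes on our beads for signal, analytes absent from blood, and agreement between participants.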